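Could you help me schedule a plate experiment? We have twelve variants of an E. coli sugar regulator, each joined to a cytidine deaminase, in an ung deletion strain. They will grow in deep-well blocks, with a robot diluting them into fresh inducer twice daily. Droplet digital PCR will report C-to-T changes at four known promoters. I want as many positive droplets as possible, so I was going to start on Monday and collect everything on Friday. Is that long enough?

It may be too long. Although edits are inherited, the edited share of a well can peak after about a day and then fall at all four promoters. The probable reason is that cells carrying costly mutations anywhere in the genome are outgrown, taking their promoter edits with them. Droplet counting will faithfully report that loss.

Run a timing plate first.

1. Induce at an OD600 near 1.0, and have the robot dilute fivefold every 12 hours. This limits competition, although it does not remove it.
2. Freeze cells from each well at 0, 12, 24, 36, 48 and 72 hours.
3. For each promoter, plot edited copies divided by total copies against time, making sure that both strong and weak targets are represented.
4. Collect the main experiment where the curves are highest, after checking whether the variants peak together.

If you cannot spare a plate, collect on Tuesday at 24 hours, and expect Friday's signal to be lower. That timing rests on limited evidence and could shift in your strain or in deep wells, so let your own curves overrule it.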